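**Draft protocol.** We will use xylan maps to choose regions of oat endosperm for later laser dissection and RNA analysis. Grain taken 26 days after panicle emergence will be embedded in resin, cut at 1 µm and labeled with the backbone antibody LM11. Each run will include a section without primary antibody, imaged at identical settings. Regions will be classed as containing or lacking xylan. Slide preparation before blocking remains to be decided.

**Comments.** Wall autofluorescence is the obvious worry, but your section without primary antibody will reveal it. More consequential is that regions are sorted by a single binding site. A molecule whose site is blocked gets sorted as absent, even after partial clearing. In T-cell nuclei, HIV capsids still stain poorly once their host protein coat is displaced, and for unknown reasons also need methanol.

Your blocked site is the xylan backbone, and the partial clearing would be arabinofuranosidase. It leaves three to four layers under the aleurone almost unlabeled, and you would dissect them as xylan-free. NaOH brings them out strongly, probably by removing acetyl groups, so add these steps:

1. Swell sections in 2 M urea for 30 minutes, then wash in PBS.
2. Pilot 0.1 M NaOH for 30–60 minutes at room temperature, keeping the mildest treatment that gives plateau labeling on intact sections.
3. Wash until neutral, block and apply LM11.
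4. Classify regions from the alkali-treated sections.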